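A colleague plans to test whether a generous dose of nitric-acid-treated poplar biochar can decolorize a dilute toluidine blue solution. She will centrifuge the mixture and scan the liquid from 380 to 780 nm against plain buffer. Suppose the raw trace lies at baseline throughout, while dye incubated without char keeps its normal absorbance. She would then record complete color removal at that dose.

That conclusion would be sound. The reason to look twice at nitric-treated biochar is that it can move toluidine blue's band toward longer wavelengths, so a low reading at the usual maximum can conceal plenty of dissolved dye. It can also add brown background, which raises the reading. When a supernatant shows either feature, percentages have to wait for a comparison of its spectrum, and that of dye added to char leachate, with dye in buffer.

The supposed trace, however, is flat across the entire visible range. A band displaced by a few tens of nanometers would still appear in that scan, and a brown liquid would absorb toward the blue end. Her reference is plain buffer, so nothing has been hidden by subtracting a colored blank. The control also shows that the color persists when char is absent.

There is no call for an added-dye test or a gentler oxidation to support this claim. With such a trace, she should record complete color removal, within the instrument's detection limit, and give the dose, starting concentration and contact time.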